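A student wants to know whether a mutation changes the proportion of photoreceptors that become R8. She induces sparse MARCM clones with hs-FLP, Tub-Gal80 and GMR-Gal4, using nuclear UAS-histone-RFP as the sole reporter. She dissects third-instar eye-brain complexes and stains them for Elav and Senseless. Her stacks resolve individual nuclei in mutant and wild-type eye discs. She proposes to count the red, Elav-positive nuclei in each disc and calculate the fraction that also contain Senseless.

The right calculation follows from asking what can produce a counted object.

In MARCM, recombination yields a daughter cell without Gal80, allowing Gal4 to activate the reporter in its descendants. The observed count is therefore the number of labeled clonal objects plus any objects labeled independently of clones.

That second term matters when larval axons are scored with GMR-Gal4 and membrane-bound mCD8-GFP. Bolwig's nerve, the larval optic nerve, can be labeled despite Tub-Gal80. It crosses the disc and continues beyond the lamina, adding one false projection per hemisphere.

Here, however, the reporter is nuclear and the objects counted are nuclei in the eye disc. The nerve's cell bodies lie near the mouth hooks, and it has none in the disc. Its contribution is zero, so the student's calculation is right as proposed.

1. Choose the same range of ommatidial rows in each disc, far enough behind the morphogenetic furrow for the photoreceptors to have been recruited and the reporter to be visible. R8 differentiates first, so unmatched regions could give different proportions.
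2. Count the nuclei positive for both RFP and Elav, and call this number N. Follow each through adjacent optical sections so that it is counted once.
3. Count how many of these also contain Senseless, and call this number S.
4. Calculate the R8 fraction as S/N for each disc. A disc with no labeled photoreceptors supplies no fraction.
5. Compare mutant and wild-type clones induced and scored identically, treating each larva as an independent replicate.

Nothing needs to be subtracted from S or N, and no bundle needs to be traced into the brain. A reproducible difference between genotypes can be read in the usual way, as a change in the share of labeled photoreceptors expressing the R8 marker.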